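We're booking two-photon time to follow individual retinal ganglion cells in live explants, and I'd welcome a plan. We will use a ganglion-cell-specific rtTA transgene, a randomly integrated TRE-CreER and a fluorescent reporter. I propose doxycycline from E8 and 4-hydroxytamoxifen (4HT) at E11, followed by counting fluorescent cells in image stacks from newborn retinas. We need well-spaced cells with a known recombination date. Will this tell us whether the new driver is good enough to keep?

Dark stacks from that single schedule could make you discard a usable driver. When rtTA and Tet-responsive CreER are both at Rosa26, doxycycline started after about E5 labels few or no ganglion cells, even with plenty of 4HT. Whether a cell-specific driver or another CreER insertion has that deadline is not established, so test it in your cross.

1. Check plugs every morning and schedule from them. By the time a female looks pregnant, the early starts are no longer available.

2. Assign females to doxycycline from E0, from E2–E4, or from E8. In the Rosa26 mice, the middle option followed by 4HT at E10–E12 gives sparse, dose-dependent labeling, though some regimens give none.

3. Use one doxycycline concentration throughout. Amounts worth testing are 0.5–2 mg/mL in water, 1.75 mg/g in food, or both. Give every injected mother the same single intraperitoneal 4HT dose at E11.

4. Add doxycycline-only litters for all three starts. Continuous exposure from conception causes some recombination without 4HT in the Rosa26 system, so your brightest group may have the least certain timing.

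5. Survey whole retinas with the reporter you will use for live imaging, since reporters differ widely in sensitivity. Count cell bodies, and don't treat a cluster as necessarily one event. Examine several retinas per group, as even working Rosa26 regimens leave about a third blank.

6. If early starts label and E8 does not, move the start before increasing 4HT. If even the injected E0 group is dark, check doses, drug delivery, driver and reporter.

7. If uninjected controls contain cells, you cannot assign that schedule's labeling to E11. Try less doxycycline or a later start within the window, and confirm that enough cells remain.

Keep the driver and book the main sessions once any schedule, including E8, gives well-spaced cells with empty controls.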